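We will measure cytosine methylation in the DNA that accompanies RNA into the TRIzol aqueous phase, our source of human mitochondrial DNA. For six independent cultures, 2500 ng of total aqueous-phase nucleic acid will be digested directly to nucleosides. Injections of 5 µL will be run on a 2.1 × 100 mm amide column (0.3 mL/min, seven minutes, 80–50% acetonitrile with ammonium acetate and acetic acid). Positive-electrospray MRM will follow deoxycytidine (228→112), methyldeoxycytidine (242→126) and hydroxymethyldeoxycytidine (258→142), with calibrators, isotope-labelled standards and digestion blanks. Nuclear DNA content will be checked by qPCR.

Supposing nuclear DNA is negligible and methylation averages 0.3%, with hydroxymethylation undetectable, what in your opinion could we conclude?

TRIzol sends most large DNA to the interphase and organic phase, leaving RNA and a little DNA in the aqueous layer. The digest will therefore consist mainly of ribonucleosides. MRM picks out each deoxynucleoside by its precursor mass, fragment mass and retention time.

Could the excess cytidine and 5-methylcytidine be counted as their DNA counterparts? They give the same base fragments, but their precursors are 244 and 258, each 16 units heavier, and the first quadrupole readily excludes them. Their usual in-source fragmentation removes the whole sugar, so it does not create the deoxy precursors. Methylcytidine does share its precursor with hydroxymethyldeoxycytidine, but fragments to 126 instead of 142. The amide column also retains ribonucleosides longer than their deoxy counterparts, and the labelled standards correct for ion suppression. RNA should therefore not distort the ratio.

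The amounts are workable too. If only 1% of the input were DNA, the digest would hold roughly 17 pmol of deoxycytidine and 50 fmol of methyldeoxycytidine, within reach of a sensitive triple quadrupole.

With nuclear DNA negligible, you could conclude that the recovered mitochondrial DNA carries a low level of methylation, about three cytosines per thousand. That averages roughly 20 per double-stranded genome and is over tenfold below the typical nuclear level of about 4%. Report the mean and spread across the six cultures, and give hydroxymethylation as below your stated detection limit.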